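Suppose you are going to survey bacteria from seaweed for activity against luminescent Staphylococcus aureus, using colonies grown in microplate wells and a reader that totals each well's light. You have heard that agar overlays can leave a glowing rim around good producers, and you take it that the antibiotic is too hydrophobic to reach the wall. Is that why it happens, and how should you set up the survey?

Rims do form, for example around Brevibacillus parabrevis making tyrothricin, and they can conceal a hit. Limited diffusion is a reasonable hypothesis, but seeing a rim does not demonstrate it. This reporter gives distinctly fewer wrong calls in broth. It is also roughly ten times dimmer there, which could contribute by bringing it nearer the cutoff.

1. Grow colonies on agar for seven days at 30°C, allowing products to accumulate.
2. Compare broth and overlay on your medium first, since the benefit is not general: Escherichia coli Xen14 shows little. Include known producers, B. parabrevis among them, a fast-growing nonproducer, reporter alone and reporter-free blanks.
3. For broth wells, add 100 µL of reporter at 5 × 10^5 CFU/mL, so that all start alike.
4. Read and image at 24 and 48 hours, because some producers register late.
5. Accept only readings at or below the blank mean plus four standard deviations, as co-culture alone can dim cells.
6. If broth brings producers to background and leaves the nonproducer far above it, survey in broth, in triplicate. About half the hits can fail a zone test, so retest every one before extraction.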